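**Choosing an antibody for deglycosylated samples**

Repeat-masking software is supposed to tally a genome's repetitive DNA. Because its usual searches recognise scattered elements and short motifs, it can pass over long tandem arrays. The total then comes out low until a separate search is added.

Filter counts are supposed to tally Richelia, a symbiont of diatoms, by its orange fluorescence. Some populations instead shine red, for reasons unknown, and blend in with host chloroplasts. They are found by shape in gently crushed cells. In both cases, a second identifying feature recovers what the first one misses.

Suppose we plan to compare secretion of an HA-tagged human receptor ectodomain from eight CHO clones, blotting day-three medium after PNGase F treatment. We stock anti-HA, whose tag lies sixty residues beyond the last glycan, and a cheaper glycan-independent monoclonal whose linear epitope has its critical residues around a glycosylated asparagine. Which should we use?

The cheaper antibody, like the repeat search or the colour test, accepts a narrow range of forms. Digestion may push our protein outside that range by replacing the asparagine with aspartate, making good clones look unproductive. The tag supplies the independent feature.

PNGase F can wipe out detection across a glycosylation site even when neither glycan nor asparagine is a required contact, probably through added charge. The evidence comes from one antibody against another protein, so here it is a suspicion to test.

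1. Quantify with anti-HA.
2. Before substituting the cheaper antibody, compare both on untreated, PNGase F and EndoH samples. EndoH spares the asparagine and may spare binding, but leaves complex glycans attached.
3. Stain those digests for total protein, alongside enzyme alone.
4. Record a stained, HA-positive band that the cheaper antibody misses as unrecognised protein, and keep the clone.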